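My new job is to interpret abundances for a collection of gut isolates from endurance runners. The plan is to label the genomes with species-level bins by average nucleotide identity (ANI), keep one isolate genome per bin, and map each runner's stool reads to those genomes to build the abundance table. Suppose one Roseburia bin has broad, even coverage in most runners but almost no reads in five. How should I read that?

My first thought is whether those five could have the organism listed under another name. That worry belongs to joins between ANI-labelled isolates and a marker-based profiler. Such a profiler classifies by its own rules and can consistently report one bin's genomes under another label, so the join can produce false absences.

Here, though, the table comes from mapping reads to our own isolate genomes. Each row is a genome that we labelled ourselves, and no second classifier gets to name it. ANI labels are sufficient. Sending simulated reads through a marker profiler would only tell me about a tool that plays no part in these numbers.

I can therefore proceed in the ordinary way.

1. I'll assign the isolates with FastANI and record which genome represents each bin, carrying its identifier through to the table.
2. I'll map all quality-filtered, host-depleted samples against the combined representatives, with the same alignment filters and the same handling of reads that match several genomes.
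3. I'll normalise counts for genome length and sequencing depth, so that the runners can be compared.
4. I'll inspect breadth of coverage alongside depth. Reads spread across the genome support presence, whereas a pile on a few conserved or mobile genes does not.
5. I'll confirm that the five samples have about as many usable reads as the others, since a shallow library can miss a scarce organism.
6. I'll attach the abundances to the isolates by their ANI labels.

Broad, even coverage in most runners would mean that they carry this species, though not necessarily our particular strain. Almost no reads in an adequately sequenced sample would mean that it is absent or too rare to see at that depth. Provided the five libraries pass the depth check, I'll report the Roseburia bin as below detection in those runners and keep the labels as they are.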